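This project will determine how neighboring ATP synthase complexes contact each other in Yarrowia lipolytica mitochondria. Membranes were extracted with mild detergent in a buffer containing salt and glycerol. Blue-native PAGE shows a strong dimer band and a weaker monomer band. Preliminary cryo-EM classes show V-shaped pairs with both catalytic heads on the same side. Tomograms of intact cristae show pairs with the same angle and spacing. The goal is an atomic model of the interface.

We will preserve the dimers and refine them as the biological unit, using the current purification. Pairing is a concern when complexes meet only after detergent extraction, for example as inverted barrels joined at their edges. If single copies are wanted in that case, 200 mM arginine from solubilization through affinity elution is worth trying. Here the same pairs are present in membranes that have never met detergent, and their interface is our subject. An additive intended to discourage association would be inappropriate.

The work will proceed in the standard order.

1. We will purify in the cold, pool the dimer fractions and concentrate them. Blue-native PAGE will confirm that the pairs survive concentration, and SDS-PAGE with mass spectrometry will establish which subunits are present.
2. We will screen grids for ice thickness and a good spread of views, then collect movies, correct motion and estimate the contrast transfer function.
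3. Particles will be extracted in boxes large enough for a whole dimer. Two-dimensional classification will remove contaminants and damaged particles, and monomers will be set aside.
4. We will generate an initial model without symmetry and classify in three dimensions to separate differences in dimer angle. Twofold symmetry will be imposed only where the unsymmetrized map supports it.
5. Focused refinement of the membrane region will resolve the contact. Resolution will be estimated from independent half maps at a Fourier shell correlation of 0.143, and local resolution will be reported at the interface.
6. We will build and validate the model, assigning side chains and lipids only where the density allows.
7. Finally, we will fit the model into averages from the tomograms to describe how the interface relates to the curvature of the cristae.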